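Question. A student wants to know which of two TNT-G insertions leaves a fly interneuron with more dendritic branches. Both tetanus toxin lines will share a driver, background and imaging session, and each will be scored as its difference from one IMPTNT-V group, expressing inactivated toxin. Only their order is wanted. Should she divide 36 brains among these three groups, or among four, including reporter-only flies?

Model answer. The reference group receives an intervention of its own, and an active reference distorts effects measured from it. For instance, the supposedly inactive partner of one kinase inhibitor kills certain leukaemia cells, for unknown reasons, and so gives a misleading background. IMPTNT-V can similarly shift branching slightly, perhaps through residual activity, which could hide a subtle toxin effect.

That matters when the answer depends on where the baseline lies. Here the same control mean, I, is subtracted from both insertions, A and B, and (A − I) − (B − I) equals A − B. No shift in I can change their order.

She should use three groups of twelve, as a fourth would only reduce replication. She should then rank the insertions by A − B, giving its confidence interval.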